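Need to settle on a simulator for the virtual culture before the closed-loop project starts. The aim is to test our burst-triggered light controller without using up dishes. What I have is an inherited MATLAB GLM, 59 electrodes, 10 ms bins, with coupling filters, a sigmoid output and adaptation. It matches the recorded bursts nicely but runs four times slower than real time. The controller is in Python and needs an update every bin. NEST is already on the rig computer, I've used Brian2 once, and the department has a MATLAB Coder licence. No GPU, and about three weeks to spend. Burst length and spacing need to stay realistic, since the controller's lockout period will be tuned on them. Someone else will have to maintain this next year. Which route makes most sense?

Port the GLM to Python with NumPy, keeping the fitted parameters and spike count distribution. It already gets the bursts right, and your successor will have one language to maintain. NEST or Brian2 would mean rebuilding and probably refitting, which could swallow your three weeks.

Keep spike history in a ring buffer and compute the coupling as one matrix-vector product per bin. Even a second of history is only about 350,000 multiply-adds, which should take around a millisecond or less. Expose one step function that takes light and returns spikes, adding Numba only if profiling calls for it.

Check how the MATLAB code draws spikes. If it's negative binomial with mean λ and shape r, draw g from Gamma(shape r, scale 1/r) independently per electrode and bin, then sample Poisson(gλ). Its runs of empty bins seem to help end bursts, so plain Poisson could lengthen them and mistune your lockout.

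Spend the first week porting. Feed both versions identical spike histories and confirm that their expected counts agree. That won't catch a wrong sampler, so also run both freely and compare burst length and spacing over five seeds. Keep those checks as tests. Use the second week to connect the controller, including the rig's latency, and the third for tuning and documentation.

Unless the GLM already has a light input, add one and fit it to stimulation data, even if that costs a dish. Spontaneous activity won't tell you how light shifts the next burst, and your lockout depends on that.

MATLAB Coder is the fallback if the inherited code proves too tangled to port. Also, if the controller can run on a simulated clock, you can tune it in lockstep with the existing model through MATLAB's Python engine, however slowly that runs.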